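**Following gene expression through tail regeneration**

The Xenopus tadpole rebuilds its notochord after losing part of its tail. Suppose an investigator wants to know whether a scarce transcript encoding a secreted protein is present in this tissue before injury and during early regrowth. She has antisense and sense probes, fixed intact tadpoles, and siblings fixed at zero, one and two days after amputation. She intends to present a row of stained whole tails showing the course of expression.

These specimens differ in permeability. The notochord admits reagents poorly unless cut open, and wound epithelium covers the cut within a day. A protocol suited to fresh stumps can thus make a steadily expressed gene seem to turn on at injury and off again. Uniform handling cannot correct a difference that lies in the specimens. The governing rule is to establish conditions on the healed tails.

Begin with a pilot on that material to choose proteinase K concentration and temperature. A usual starting point is 10 µg/mL at room temperature. Seek conditions that reveal the enclosed notochord while leaving the blastema and wound epithelium whole.

In the main experiment, digest the one- and two-day tails for 15 minutes. Carry out postfixation, hybridization and antibody incubation as usual, allowing 10 minutes whenever the tails are washed in PBS with 0.2% Tween. Develop in BM Purple containing levamisole for approximately 24 hours. Absence of color in the first few hours is uninformative. End the reaction early if matched sense specimens begin to darken.

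Fresh stumps serve as accessible positive controls. Process some ordinarily and some by the longer schedule. The latter may saturate, which is no reason to stop the healed specimens.

Next, test access by cutting the tails of intact animals that have already been fixed. Fixed tissue cannot respond to injury, so antisense-specific staining in the opened notochord represents preexisting RNA. Sense probes alone report only background and trapping.

Finally, verify gains or losses with a reporter line or by hybridizing on sections. Slicing a stained whole mount comes too late to bypass the barrier. Quantitative RT-PCR checks the overall trend, although stumps contain many tissues.

The timings have a narrow, qualitative basis in weakly expressed genes, and the contribution of each change is unknown. Abundant transcripts may need less development, and surface tissues may need no extension. Because equal access has not been established, depth of color across days should never be read as abundance.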